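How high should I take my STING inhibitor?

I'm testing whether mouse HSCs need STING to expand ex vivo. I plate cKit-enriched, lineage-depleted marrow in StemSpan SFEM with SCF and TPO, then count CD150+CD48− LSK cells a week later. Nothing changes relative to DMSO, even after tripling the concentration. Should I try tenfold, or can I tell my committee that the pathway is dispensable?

Best answer: Try albumin-free medium before doing either. STING feeds into interferon production, and dependencies tied to basal interferon signaling can disappear in SFEM. Cultures with albumin mature quickly and fill with inflammatory cytokines, which may bypass your block however much compound you add.

Make F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, SCF at 10 ng/ml and TPO at 100 ng/ml. This keeps the inflammatory background low. Titrate your compound there, then run drug and DMSO in both media using cells from the same mice. Check supernatant CCL5, IL-1β and IFN-β to see that the backgrounds really differ.

Use absolute HSC numbers to get a drug/DMSO ratio per mouse in each medium, and compare the log ratios with a paired t-test. A lower ratio in PVA means SFEM was understating the effect. Confirm any loss with an unrelated STING inhibitor.

I can't promise that STING behaves this way, because the evidence for masking covers few targets. Albumin could also be soaking up your compound, so check target engagement in each medium. Whatever happens, tell your committee which medium the conclusion applies to.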